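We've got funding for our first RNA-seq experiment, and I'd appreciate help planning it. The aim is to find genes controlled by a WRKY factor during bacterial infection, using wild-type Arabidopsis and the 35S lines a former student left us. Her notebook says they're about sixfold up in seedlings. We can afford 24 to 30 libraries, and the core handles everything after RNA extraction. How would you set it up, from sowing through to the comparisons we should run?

I'd use wild type and two independent lines, mock or infected, with four replicates, giving 24 libraries. First check by qPCR that overexpression holds in adult mock and infected leaves, against wild type treated alike, using primers that detect both native and transgene RNA. Infection induces many WRKYs, which could erase a sixfold lead. Output from 35S may also fall, hold or rise with Pseudomonas, and labs differ, so test your own lines, including protein if you can. Sample at 6, 12 and 24 hours to choose one time when they still exceed infected wild type.

Sow four independent batches, randomised, at 22°C in short days. At five weeks, infiltrate DC3000 at OD600 0.001 or 10 mM magnesium chloride. Pool three plants per sample, harvest at matched times, freeze immediately and DNase-treat the RNA. Request 20 million stranded reads each.

In DESeq2, include batch and test genotype within each treatment, infection within each genotype, and their interaction, prioritising genes shared by both lines. If a knockout exists, spend the remaining six libraries there, since overexpression can activate unnatural targets.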